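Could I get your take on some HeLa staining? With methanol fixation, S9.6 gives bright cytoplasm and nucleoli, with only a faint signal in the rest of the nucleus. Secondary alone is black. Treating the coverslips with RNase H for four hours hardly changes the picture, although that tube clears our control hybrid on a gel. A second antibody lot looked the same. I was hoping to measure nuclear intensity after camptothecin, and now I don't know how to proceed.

You're most likely seeing S9.6 bound to structured RNA, largely ribosomal. Bright cytoplasm and nucleoli that resist RNase H are a well-known pattern, and a new lot wouldn't change it. I wouldn't quantify the staining as it stands.

After fixation, run these on both DMSO and camptothecin coverslips, for one to two hours at 37°C in magnesium-containing buffer:

- Use buffer alone as your baseline.
- Add RNase T1 and RNase III, each at about 1:200, which should remove much of the background while sparing hybrids. Avoid RNase A, which can digest them.
- Add both plus RNase H at about 1:50. The further drop is your hybrid signal.

If the background clears but RNase H still does nothing, try more enzyme and a 10 minute permeabilisation in 0.1% Triton, since activity in a tube doesn't guarantee access in fixed cells.

For scoring, take confocal sections exposed for the nucleoplasm, and measure within a DAPI mask, excluding nucleoli with a nucleolin co-stain. Camptothecin reorganises nucleoli, so whole-nucleus intensity could mislead you. Try 10 µM for 5, 15 and 60 minutes, because the rise can be early and transient.

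Should no RNase H-sensitive signal emerge, stain with purified, catalytically inactive GFP-RNase H1, or move to DRIP-qPCR.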